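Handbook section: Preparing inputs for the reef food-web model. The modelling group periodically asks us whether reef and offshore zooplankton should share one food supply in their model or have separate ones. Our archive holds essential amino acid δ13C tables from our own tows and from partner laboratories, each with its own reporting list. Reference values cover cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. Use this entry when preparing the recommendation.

The isotopic difference between two algal groups can rest on a single amino acid. Diatoms and prasinophytes overlap without isoleucine, although all four groups remain separable without lysine. Simply keeping shared columns can therefore make two food supplies look like one.

1. Check every table for Ile, Leu, Lys, Phe, Thr and Val. Chase missing Ile first, because the reef and offshore contrast may depend on it.
2. Subtract each sample's panel mean, using identical amino acids for cultures and animals, so that values are comparable. Then remove one column, which is now redundant.
3. Train discriminant models on the full and available panels, recentring for each. Read the cross-validated errors pair by pair, because an overall score can disguise a merger and evidence beyond one library is lacking.
4. If diatoms and prasinophytes merge, obtain Ile or report a pooled source. Never recommend one food supply on that basis, since the panel could not distinguish two. Compare individual centred amino acids between habitats instead.
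5. Flag animals distant from all cultures, because cyanobacteria are unrepresented. Tell the modellers that assignments express similarity and cannot serve as diet fractions.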